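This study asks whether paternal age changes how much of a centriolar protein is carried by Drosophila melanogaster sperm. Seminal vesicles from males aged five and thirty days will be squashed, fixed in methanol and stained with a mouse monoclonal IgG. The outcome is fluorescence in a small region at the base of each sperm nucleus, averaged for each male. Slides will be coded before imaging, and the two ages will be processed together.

Detect the monoclonal with an anti-mouse VHH nanobody or chicken IgY conjugate, and admit a batch to analysis only if mature sperm given that conjugate alone show no focus in the measured region. Control and experimental slides will share incubation and acquisition settings.

Goat and donkey IgG conjugates are excluded because most label this very region without a primary. Subtracting nearby background would leave that contribution in the outcome, so an apparent age effect could reflect a change in nonspecific binding. Spermatocytes and early spermatids will not serve as blanks, since they can lack this binding. Nor will overlap with a centriole marker count as validation, since the false signal partly overlaps it too.

Each age group will also include concentration-matched nonimmune mouse IgG, as the primary could stick in the same way. A focus in that control suspends interpretation. Localization will be confirmed with a fluorescent fusion protein. Support for VHH and IgY is qualitative and covers few reagents, so the blanks will be repeated in every batch.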